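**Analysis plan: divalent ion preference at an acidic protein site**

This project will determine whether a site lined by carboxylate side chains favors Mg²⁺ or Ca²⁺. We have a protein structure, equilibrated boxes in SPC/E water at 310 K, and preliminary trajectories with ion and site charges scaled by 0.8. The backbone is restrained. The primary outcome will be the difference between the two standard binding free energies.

The natural first move would be to extend both trajectories and subtract their free energies. However, 0.8 can underbind Ca²⁺, which retains more charge among oxygen ligands, while serving Mg²⁺ adequately. Even perfect sampling could leave a spurious magnesium advantage of roughly 3 kJ/mol. Separate calibration will therefore precede any comparison.

**Reference systems.** We will pair each ion with acetate in a neutral box, initially scaling both partners by 0.80 for magnesium and 0.85 for calcium.

**Sampling.** Well-tempered metadynamics will bias each ion–carboxyl carbon distance and, to accelerate dehydration, the ion's water coordination. Switching radii will be set to yield bulk coordination of six for magnesium and seven for calcium.

**Estimation.** Reweighted bound and unbound populations, Pb and Pu, and the accessible unbound volume, Vu, will give

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

Activity coefficients will follow log₁₀γ ≈ −0.52z²√I, where z is charge and the ionic strength I is low. We will count ion–carbon distances below 0.4 nm as bound, then test wider cutoffs because experiments may include solvent-shared pairs.

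**Acceptance.** Each factor will be adjusted until acetate binding falls within the experimental range of −7.3 to −3.4 kJ/mol for magnesium or −6.8 to −2.5 kJ/mol for calcium. The respective ion–oxygen distances must stay near 0.21 and 0.23 nm.

**Protein comparison.** We will run the accepted parameters in two backbone conformations, since a slightly wider site can weaken magnesium binding. Protein and acetate selectivities will appear together, and only a clear excess over acetate will be attributed to the site.

**Interpretation.** Support for 0.85 is thin and does not include measured protein affinities, so titrations would be needed to confirm our prediction. Gaps of 1–2 kJ/mol will remain unresolved. We will not assume that errors add across carboxylates, and any change of ligand, water model or ion parameters will require recalibration.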